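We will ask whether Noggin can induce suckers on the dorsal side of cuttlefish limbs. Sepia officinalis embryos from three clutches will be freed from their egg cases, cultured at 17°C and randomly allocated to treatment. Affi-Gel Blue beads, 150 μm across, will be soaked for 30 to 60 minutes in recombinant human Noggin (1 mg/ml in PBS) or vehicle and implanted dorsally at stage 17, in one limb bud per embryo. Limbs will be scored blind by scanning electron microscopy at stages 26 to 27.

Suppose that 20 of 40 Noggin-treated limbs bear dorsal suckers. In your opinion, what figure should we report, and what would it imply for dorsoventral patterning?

Each embryo contributes one treated limb, so the 40 limbs represent 40 separately treated animals. The question is whether their dorsal suckers can be attributed to Noggin.

A 150 μm bead is substantial beside an early limb bud, and the wound or bead could distort growth or displace ventral tissue. To explain the result, however, implantation alone would have to produce dorsal suckers in something approaching half of the limbs. Injury is much more likely to cause a scar, kink or shortened limb than organised suckers, which electron microscopy can distinguish from irregular bumps. The vehicle beads also reproduce this injury and measure its contribution directly. Their rate is not given, but should be at or near zero.

Human Noggin might also bind cuttlefish BMPs imperfectly, or be exhausted long before scoring. BMP2/4 ligands are strongly conserved, however, and an early change of fate can outlast the signal. Weak or brief delivery would lower the frequency rather than create false positives, so the unaffected half need not be incapable of responding.

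The figure to report is 50% of treated limbs (20 of 40; 95% confidence interval approximately 35 to 65%), alongside the vehicle count. With the expected near-zero background, local Noggin is sufficient to induce dorsal suckers. This implies that dorsal tissue at stage 17 is competent to make them, and that BMP signalling normally suppresses this ventral fate there. It does not establish that the whole axis is reversed, or that endogenous Noggin specifies the ventral side.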